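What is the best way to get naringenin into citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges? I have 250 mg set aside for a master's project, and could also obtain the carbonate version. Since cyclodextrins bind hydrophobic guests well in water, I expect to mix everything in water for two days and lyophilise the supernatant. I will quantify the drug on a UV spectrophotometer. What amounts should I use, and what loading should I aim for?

These nanosponges end up with about ten times as much naringenin when they are soaked in an ethanol solution and filtered as when they are stirred in water and the supernatant is lyophilised. You are right that water favours binding, but choosing the procedure on that basis will cost you about nine tenths of your loading.

Possibly ethanol helps by dissolving all the drug so that it can enter the network, or much of the difference may lie in collection. A filter retains the bulk polymer along with any drug solution that dries on it, while a supernatant contains only what stays suspended. You get the richer powder from ethanol in either case.

For your quantity, do the following.

1. Dissolve 500 mg of naringenin in 50 mL of absolute ethanol.
2. Add the 250 mg of nanosponges, cap the flask, and wrap it in foil.
3. Leave it stirring for 48 hours.
4. Filter the mixture and save what is on the filter.
5. Let that solid dry for 72 hours at 25 °C.
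6. Weigh 20 mg into 10 mL of ethyl acetate, sonicate for an hour, and then stir overnight.
7. Clear the extract, dilute it into the range of your standards, and measure at 288 nm.
8. Work out the drug mass in the whole extract. The rest of the 20 mg is carrier, and percentage loading is 100 × drug mass / carrier mass. This counts drug on the surface too.

Aim for something near 5% with the citrate polymer. The carbonate version reaches about four times that, and its product releases naringenin over days with no burst and shows no drug crystals by electron microscopy.

If about 5% is enough for your project, run the ethanol soak on the polymer you have. If you need nearer 20%, get the carbonate version and follow the same steps.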